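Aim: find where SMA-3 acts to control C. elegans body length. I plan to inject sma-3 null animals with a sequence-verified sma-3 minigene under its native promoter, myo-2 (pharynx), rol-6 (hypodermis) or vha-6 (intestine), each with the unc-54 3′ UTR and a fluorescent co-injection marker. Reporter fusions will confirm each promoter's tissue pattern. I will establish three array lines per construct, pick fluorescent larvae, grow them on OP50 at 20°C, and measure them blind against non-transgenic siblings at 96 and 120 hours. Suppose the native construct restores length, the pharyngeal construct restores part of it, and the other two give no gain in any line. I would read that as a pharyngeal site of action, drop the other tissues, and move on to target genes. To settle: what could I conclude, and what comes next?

Body length in a rescue experiment responds to whether enough functional SMA-3 reaches the relevant cells while they are receiving the growth signal. A construct can therefore fail because its tissue is irrelevant or because its promoter supplies too little protein at the necessary time.

Rescue by the native construct shows that the minigene and unc-54 3′ UTR can work. Three lines make an unlucky array less likely, while non-transgenic siblings and two adult time points help exclude culture differences and developmental delay. However, all lines carrying a given promoter share its limitations.

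That matters particularly for rol-6, a cuticle collagen gene transcribed in pulses around the larval moults and largely silent in adults. SMA-3 is an intracellular signal transducer that probably needs to be present continuously, and much of the length difference develops during late larval and adult growth. The myo-2 and vha-6 promoters remain active through that period. A stable fluorescent reporter could show a convincing hypodermal pattern even while SMA-3 itself was scarce. Thus the rol-6 construct could fail even if the hypodermis were the main site of action, which is plausible because it secretes the cuticle and its growth strongly influences body size. Such failure is not a given, as labs have had mixed results with rescue from collagen promoters.

Partial rescue from myo-2 does not remove this ambiguity. It could reflect a real pharyngeal contribution, perhaps through improved feeding, or weak expression elsewhere from a multicopy array. It also leaves part of the native rescue unexplained. Searching for targets only in the pharynx would risk missing the principal growth programme.

The supportable reading is that pharyngeal expression may contribute to length, while the hypodermis remains inadequately tested. Confidence is high that dropping it would be premature. Before pursuing targets, hypodermal rescue should be repeated with a promoter active through larval and adult growth, such as vha-7. The hypodermal and pharyngeal constructs should also carry tagged SMA-3, shown to rescue under the native promoter, so that the protein's location and persistence can be checked directly.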